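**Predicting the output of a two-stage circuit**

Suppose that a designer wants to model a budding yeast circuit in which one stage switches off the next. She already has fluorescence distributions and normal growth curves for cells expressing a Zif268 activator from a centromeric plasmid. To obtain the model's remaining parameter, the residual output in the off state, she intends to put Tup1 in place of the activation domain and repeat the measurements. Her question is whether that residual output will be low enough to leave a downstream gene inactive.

She should build the off stage from TetR–Tup1, place four tet operators in its target promoter, and take the parameter from that strain. Zif268–Tup1 may yield no pickable colonies, even at moderate expression, however well the activator strain grows. Its short recognition site occurs by chance across the genome, where Tup1 probably silences essential genes. TetR recognises a much longer site and carries Tup1 without preventing normal colony growth. Because the evidence is only qualitative, she should confirm growth against an empty-vector control before collecting data for the model.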